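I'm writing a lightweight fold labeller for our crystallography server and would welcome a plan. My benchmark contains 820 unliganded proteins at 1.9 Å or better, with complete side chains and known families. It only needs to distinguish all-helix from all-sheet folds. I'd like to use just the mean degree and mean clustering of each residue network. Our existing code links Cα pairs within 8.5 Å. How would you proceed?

In a helix, residues two and three positions apart have Cα atoms roughly 5.5 Å or less from each other. Links of about that length therefore form many triangles in helices and few in sheets. Your 8.5 Å setting fills both with triangles, while 5.0 Å leaves nearly bare chains.

Make the linking distance your first experiment. Cover 5.0–8.5 Å, most densely between 5 and 6 Å, retaining adjacent residues. At each value, train a logistic regression on your two means. Settle the distance within the training set, then measure accuracy for each class on separate families. Expect only a slim band to work, and document its edges.

Your complete side chains permit a more forgiving alternative. Link only chain neighbours, hydrogen-bond donors and acceptors within 3.8 Å, hydrophobic side-chain carbons within 5.0 Å, oppositely charged side-chain nitrogens and oxygens within 6.0 Å, and disulfide sulfurs within 2.2 Å. This tolerates hydrogen-bond limits of about 3.4–5.0 Å.

With either version, warn users that mixed folds can resemble both classes.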